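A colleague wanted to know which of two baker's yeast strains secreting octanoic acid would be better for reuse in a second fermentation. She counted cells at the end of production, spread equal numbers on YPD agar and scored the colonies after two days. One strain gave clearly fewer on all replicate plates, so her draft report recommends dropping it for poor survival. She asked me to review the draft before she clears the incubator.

Survivors of product stress can resume growth days apart, and one strain may lag well behind its sibling. A two-day score thus reflects both how many cells survived and how quickly they recovered. The rejected strain might even be the hardier one. She should keep the plates from drying and mark fresh colonies daily until both totals hold steady for two days. About five days is a starting estimate borrowed from bacteria, which her own counts must check. The report should then compare final colonies per cell plated and give recovery times separately.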